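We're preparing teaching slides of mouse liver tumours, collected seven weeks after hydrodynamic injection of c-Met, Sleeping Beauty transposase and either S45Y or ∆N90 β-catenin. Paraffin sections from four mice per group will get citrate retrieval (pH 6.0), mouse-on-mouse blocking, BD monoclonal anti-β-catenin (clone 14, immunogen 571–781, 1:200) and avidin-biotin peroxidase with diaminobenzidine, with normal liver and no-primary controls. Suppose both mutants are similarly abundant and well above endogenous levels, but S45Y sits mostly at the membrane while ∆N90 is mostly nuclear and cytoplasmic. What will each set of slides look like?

The first thing to check is whether the antibody sees both mutants. Clone 14 was raised against residues 571–781, at the C-terminus, so neither the S45Y substitution nor loss of the first 90 residues touches its epitope. Both should be detected comparably, and citrate retrieval is suitable for showing membrane and nuclear β-catenin in paraffin sections.

The antibody also recognises endogenous β-catenin, which could put a membrane outline on both sets of tumours. To erase the contrast, that signal would have to rival the mutant protein, and you have stipulated that the mutants are far more abundant. It will mainly provide a useful internal reference in the neighbouring liver.

Background deserves a thought because liver is rich in biotin, which retrieval can expose and mouse-on-mouse blocking does not address. It gives granular cytoplasmic colour that could make S45Y look more cytoplasmic than it is. However, it would have to be heavy to obscure strong specific staining, and it would not mimic crisp membranes or brown nuclei. Your no-primary sections will reveal it, and an avidin-biotin block alongside the usual peroxide quench should remove it.

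The two sets should therefore look clearly different. S45Y tumours will show strong brown cell outlines in a honeycomb pattern, with paler cytoplasm and mostly blue nuclei if you counterstain with haematoxylin, although occasional nuclei may be positive. The ∆N90 tumours will show brown nuclei and diffusely brown cytoplasm, with some membrane outlining still visible. Normal liver and hepatocytes between the nodules will have finer, weaker membrane staining with essentially negative nuclei, and the no-primary sections should be nearly free of brown. Keep development times matched and the counterstain light so that students can compare the nuclei easily.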